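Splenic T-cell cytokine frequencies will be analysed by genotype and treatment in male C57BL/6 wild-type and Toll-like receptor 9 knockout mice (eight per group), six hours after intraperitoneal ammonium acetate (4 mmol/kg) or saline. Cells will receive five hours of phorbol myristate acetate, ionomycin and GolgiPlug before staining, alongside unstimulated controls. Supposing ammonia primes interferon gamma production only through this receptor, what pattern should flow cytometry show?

Let's draw four groups and ask what separates each pair. Within a genotype, ammonium acetate differs from saline by acetate as well as ammonia, so we should ask whether the counter-ion or the solution's pH could drive the response. The solution is close to neutral, which makes acid irritation unlikely. Acetate can support T-cell interferon gamma production, and this dose could briefly give millimolar concentrations. However, it is largely metabolised within roughly an hour, well before harvest. To mimic our hypothesis, that brief exposure would need a lasting effect that also required Toll-like receptor 9. A direct metabolic effect should appear in both genotypes. Sodium acetate would make the attribution firmer, but acetate is unlikely to change the pattern.

We might also worry that phorbol ester and ionomycin bypass receptors and erase the difference. They do bypass proximal signalling, but over five hours they reveal which cells are already competent to make interferon gamma. Most naive T cells remain negative, so there is room for priming to show. Knockouts may have a different baseline, which is why we compare each genotype with its own saline group.

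We therefore expect a higher frequency of interferon gamma-positive T cells in stimulated samples from ammonium-treated wild types than from saline-treated wild types, with little or no corresponding rise in knockouts. Both knockout groups should still respond to stimulation, and unstimulated samples should stay near background. The supporting result is that genotype-by-treatment interaction.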